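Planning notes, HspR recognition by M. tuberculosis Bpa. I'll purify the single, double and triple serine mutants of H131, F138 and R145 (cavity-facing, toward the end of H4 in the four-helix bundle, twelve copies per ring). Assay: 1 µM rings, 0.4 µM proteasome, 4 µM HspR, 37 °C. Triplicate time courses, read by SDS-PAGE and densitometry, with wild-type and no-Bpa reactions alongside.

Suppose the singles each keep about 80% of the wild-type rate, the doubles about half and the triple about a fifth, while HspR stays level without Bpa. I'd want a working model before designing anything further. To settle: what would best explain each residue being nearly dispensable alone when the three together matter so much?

Let's multiply first. Independent effects on rate would give us 64% for doubles and 51% for the triple, so our losses are steeper. But binding energies add, dissociation constants multiply, and occupancy saturates.

As a rough sketch, we take rate as proportional to S/(S + K), with wild-type K a tenth of the free HspR concentration. If each substitution weakens binding 3.5-fold, about 0.8 kcal/mol, we get 81%, 49% and 21%. That fits without any coupling between residues.

Could the serines instead be damaging the fold? The triple makes 36 changes per ring, and we would need to lose most functional rings to explain its rate. These side chains face the cavity rather than the bundle core, making that less likely, though circular dichroism and size exclusion under assay conditions would check it.

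What else do the incubation and tubes do? Warmth can loosen HspR, plastic can adsorb it, and the proteasome preparation could carry stray proteases. But HspR stays level without Bpa, so background loss is too small to matter, and every variant meets equally warmed substrate.

Our working model is therefore a multivalent binding surface with partly redundant contacts, probably hydrophobic and aromatic ones with a polar or electrostatic contribution, repeated twelve times. Removing one type leaves enough grip to keep Bpa mostly loaded, while removing all three takes it well out of saturation. We can test that by titrating HspR: the singles should look worse at low concentrations, and higher concentrations should partly rescue the triple.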